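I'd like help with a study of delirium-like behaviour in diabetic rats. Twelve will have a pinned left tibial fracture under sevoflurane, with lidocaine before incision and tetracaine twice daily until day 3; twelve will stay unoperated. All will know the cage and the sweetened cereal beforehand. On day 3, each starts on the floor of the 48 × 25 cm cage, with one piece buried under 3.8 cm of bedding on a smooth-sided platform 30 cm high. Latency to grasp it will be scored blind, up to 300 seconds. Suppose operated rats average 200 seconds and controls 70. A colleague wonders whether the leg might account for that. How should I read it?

A buried food test measures attention, smell and motivation only when reaching the food is physically easy. On the cage floor, a rat needs just to walk a short distance and dig with its forepaws, which a lame animal can usually manage. Your platform changes that. At 30 cm, with smooth sides, it is at or beyond a rat's rearing reach and offers no grip, so getting up requires a jump powered by the hind legs.

Three days after a pinned tibial fracture, a rat will be guarding that leg and pushing off poorly. Local anaesthetic does not restore its strength, and the controls have no such handicap. Even a few failures scored at 300 seconds would raise the mean substantially.

Your colleague is right that the leg could account for the whole 130-second gap, so you cannot read it as delirium-like behaviour. Bury the cereal at floor level, and add a visible-food trial to check that both groups approach and take it equally quickly.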